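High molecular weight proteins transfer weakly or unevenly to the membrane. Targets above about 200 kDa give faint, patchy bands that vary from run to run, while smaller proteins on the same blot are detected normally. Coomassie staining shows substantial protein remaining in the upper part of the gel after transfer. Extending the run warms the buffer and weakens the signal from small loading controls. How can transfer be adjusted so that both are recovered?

The large proteins are staying in the gel, so help them elute rather than running longer. I would use a wet tank with 25 mM Tris, 192 mM glycine, 10% methanol and 0.05% SDS, transferring onto PVDF at 30 V for about 16 hours in the cold room with stirring. Less methanol limits gel shrinkage and protein precipitation, the SDS keeps large proteins moving, and low voltage avoids heating. Use 0.2 µm membrane to retain the small controls, which are probably passing through during your extended runs.

Gel density is the next thing to fix. A 3 to 8% Tris-acetate gel, with its matching buffers, releases large proteins much more readily than a 10 or 12% gel and still retains actin or tubulin. A 4 to 15% gradient is better if you need proteins below about 30 kDa.

Patchiness can also come from poor contact. Wet the PVDF in methanol, equilibrate the gel for only 5 to 10 minutes, roll out bubbles and replace flattened sponges. Make the buffer fresh and do not adjust its pH, since added salt increases current and heat.

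For the first trial, run the same lysate across the gel, place a second membrane behind the first, and afterwards stain the gel with Coomassie and both membranes with Ponceau. If large proteins remain in the gel, raise SDS to 0.1% or lower methanol to 5%. If small proteins reach the second membrane, reduce SDS to about 0.02% or shorten the run. Round blank spots indicate bubbles. A little residual protein in the gel is normal.

If no single condition suits both, cut the gel at about 100 kDa. Transfer the top as above, and the bottom for an hour at 100 V in chilled buffer with 20% methanol and no SDS. Alternatively, normalise to total protein or vinculin (about 120 kDa), so that you no longer depend on a small control.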